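When an engineered mouse has a seizure, what gets the blame? Researchers use Vgat-FlpO mice to destroy inhibitory neurons, but operated carriers can seize without that treatment, possibly because the insertion itself weakens inhibition. A stock's own vulnerability can thus masquerade as an experimental effect.

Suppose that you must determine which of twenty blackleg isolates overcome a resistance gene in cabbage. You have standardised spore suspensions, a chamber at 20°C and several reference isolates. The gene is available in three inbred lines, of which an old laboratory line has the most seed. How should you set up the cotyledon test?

| Part | Mouse | Cabbage |
|---|---|---|
| Stock | Driver line | Inbred carrier |
| Readout | Seizures | Large lesions |
| Tempting explanation | Neuron loss | Virulence |
| Alternative | Seizure-prone stock | Weakly expressed resistance |

The match is one of logic, and suggests that choosing by seed supply could inflate virulence. This needs checking in cabbage, but it happens in canola: a weak background lets some isolates avirulent on LepR1 score 7 or 8 out of 9. Others remain restricted, so whereas the mice need an untreated baseline, plants need several different challenges.

Test all three lines with several avirulent references and a virulent one, scoring at 10 and 14 days. Choose a line that strongly restricts every avirulent reference. Call an unknown virulent only when its disease there approaches that on a matched line lacking the gene.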